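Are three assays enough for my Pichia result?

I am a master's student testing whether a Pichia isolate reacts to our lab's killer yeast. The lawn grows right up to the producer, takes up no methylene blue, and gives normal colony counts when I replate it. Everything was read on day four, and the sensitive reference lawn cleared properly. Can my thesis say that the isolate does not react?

Best answer: Not yet, because those assays all ask whether cells die or stop growing. A yeast can stay fully viable yet elongate, eventually building a raised white ring that resembles heavy growth.

Spot the producer beside its toxin-cured derivative and incubate until a known halo-forming pair shows its ring. Without such a pair, two weeks is a reasonable but untested endpoint. Then determine the ratio of elongated to normal cells beside each spot and in distant lawn. Elongation confined to the producer's surroundings indicates a response. Claim "no response detected" only if these checks are also negative.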